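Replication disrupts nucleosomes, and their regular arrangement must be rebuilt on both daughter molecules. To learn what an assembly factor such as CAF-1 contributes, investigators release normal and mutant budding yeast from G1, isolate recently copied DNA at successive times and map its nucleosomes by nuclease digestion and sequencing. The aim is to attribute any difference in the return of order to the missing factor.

That inference holds only if the label leaves replication undisturbed in each genotype. EdU can fail this requirement. At 50 μM it is acceptable in wild type, whereas cac1Δ cells can mount a checkpoint response and struggle through S phase. Waiting for them to catch up does not undo the stress.

The remedy is to distinguish new DNA by mass in both strains. Growth on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate first makes both strands heavy. Cells spend 90 minutes in alpha factor, remain arrested for another hour in light medium, and are released at 23°C. Replication now pairs each heavy strand with a light one. Timed samples are fixed and treated with MNase, and their DNA is banded in CsCl. Sequencing the hybrid and fully heavy fractions gives replicated and unreplicated nucleosome maps from a single digest.

Enrichment is roughly a third of that obtained with EdU, which remains preferable for the earliest events in tolerant strains. Because the incompatibility is known only qualitatively in one mutant, lower doses, pulse-chase designs and other assembly mutants require checkpoint and S-phase comparisons with and without label.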